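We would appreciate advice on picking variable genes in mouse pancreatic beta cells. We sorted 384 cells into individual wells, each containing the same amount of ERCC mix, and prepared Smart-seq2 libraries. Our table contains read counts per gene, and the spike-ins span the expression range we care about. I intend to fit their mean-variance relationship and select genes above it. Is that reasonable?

Yes. Such curves can overstate noise in droplet UMI data, where endogenous counts are often nearly Poisson given depth, although findings vary. Your Smart-seq2 reads have no UMIs, so amplification noise remains and a Poisson baseline would be too low.

Go ahead and normalise with size factors, then fit CV² = a/μ + b to the ERCCs, where μ is the mean and CV² is variance/μ². Select genes significantly above the curve, controlling the false discovery rate. Spike-ins imperfectly mimic cellular RNA, so check that your genes do not fall systematically below it.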